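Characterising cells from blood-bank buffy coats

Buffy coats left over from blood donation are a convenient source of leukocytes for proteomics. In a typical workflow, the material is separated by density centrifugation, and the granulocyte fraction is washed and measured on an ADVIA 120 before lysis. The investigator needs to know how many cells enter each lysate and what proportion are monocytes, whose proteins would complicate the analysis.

These two quantities require separate measurements. Cell number can come from the instrument's baso channel, which relies on nuclear properties. Its differential, however, relies on myeloperoxidase, and neutrophils discharge some of this enzyme during even mild separation. The depleted cells can register as monocytes, suggesting contamination that is not there.

Before lysis, therefore, reserve a portion for flow cytometry with lineage markers or, where less precision suffices, a stained cytospin. The monocyte content of a lysate is the fraction so obtained, multiplied by the baso concentration and the volume lysed.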